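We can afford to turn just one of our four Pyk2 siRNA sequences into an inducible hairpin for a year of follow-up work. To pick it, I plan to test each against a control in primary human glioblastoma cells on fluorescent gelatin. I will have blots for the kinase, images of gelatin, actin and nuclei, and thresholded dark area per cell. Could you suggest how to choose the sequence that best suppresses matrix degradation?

Dark area forms wherever gelatin has left the glass, whether cells digested it or hauled it aside. In some primary human glioblastoma lines, Pyk2 siRNA causes the cells to pull, fold and tear the coating. A sequence that strongly suppresses digestion could therefore rank last because its tears are counted.

Before ranking, view raw gelatin with actin for all four sequences and the control. Look for sharp-edged gaps against bright, bunched gelatin. Check a cell-free coverslip as well, and recoat if it is torn. If nothing is folded or torn, rank as planned.

Otherwise, outline the damage blind in a few fields per condition. Calculate dark area per nucleus with and without those regions, using one threshold and only the nuclei in the area scored. Record torn area and cells excluded.

Don't take tearing as proof of good knockdown, since an off-target effect remains possible. Use your blots for that. If the winner holds under both scores, clone it. If the winner changes, or tears and digestion are inseparable for a candidate, leave that comparison undecided and postpone the order.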